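A hasty reader would call a skin scraping negative for scabies because it holds no whole mites, eggs or droppings. Yet the scraping blade chops mites up, and hatching splits eggs. The evidence may be lying on the slide in pieces that the checklist never mentions.

A sugar chemist can err likewise with zebrafish egg glycans. Terminal galactose is detected by letting an enzyme remove it, but the usual bovine enzyme fails when that galactose is attached to a second one. Both observers define their target by one presentation of it, and so miss the others.

**Worked case**

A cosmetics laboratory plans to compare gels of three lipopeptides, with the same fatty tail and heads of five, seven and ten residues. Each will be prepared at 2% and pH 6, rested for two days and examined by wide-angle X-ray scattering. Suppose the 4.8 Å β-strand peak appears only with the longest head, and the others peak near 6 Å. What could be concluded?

Here too, one indicator must serve across a family of molecules, and a change of form can pass for disappearance. The strand peak stands where the checklist and the enzyme stood, while the unfamiliar peak may be a clue dismissed like a broken eggshell. Concluding that sheets require the longest head could overstate the length needed.

Among ordinary peptides, β-sheet fibrils can lack the 4.8 Å reflection, possibly owing to oblique packing. A peak near 6 Å may represent sheets stacked more closely than the textbook 8–12 Å. For lipopeptides this remains a suspicion, and unlike a recognisable mite fragment, the new peak proves no identity.

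Report that the packing differs and that β-sheets are not excluded. To decide, take infrared spectra in D₂O, free of trifluoroacetate and matched for concentration, acidity, counterion and age. A narrow, strong band near 1620 cm⁻¹, together with fibrils in cryo-electron micrographs, would support differently packed β-sheets.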